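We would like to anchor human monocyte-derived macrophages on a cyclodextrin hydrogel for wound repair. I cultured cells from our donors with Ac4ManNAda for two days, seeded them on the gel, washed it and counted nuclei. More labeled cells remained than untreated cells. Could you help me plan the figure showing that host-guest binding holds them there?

First find out whether labeling has made your cells generally stickier. In mouse RAW 264.7 cells, 400 µM for 48 hours increases CD11b and adhesion and gives LPS-like CD86 and F-actin, without cyclodextrin or nitric oxide production. That is unconfirmed in human cells, so check each donor.

1. Confirm labeling and survival at your dose, and test the reagent for endotoxin.
2. Build the main panel from one labeled batch on plain gel, cyclodextrin gel and amantadine-preblocked cyclodextrin gel. Recognition is retention on cyclodextrin gel minus retention on plain gel, and it should largely disappear with blocking.
3. Plot activation separately, as labeled minus unlabeled retention on plain gel.
4. Away from the gel, compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (up to 800 µM), fivefold ManNAc, dose-matched Ac4ManNAc and LPS. Report CD11b, CD86 and phalloidin relative to vehicle, alongside nitrite.

In the mouse line, free adamantanes partly mimic labeling and ManNAc does not. If yours respond to the tags but neither sugar, adamantane is probably altering the cells you intend to deliver.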